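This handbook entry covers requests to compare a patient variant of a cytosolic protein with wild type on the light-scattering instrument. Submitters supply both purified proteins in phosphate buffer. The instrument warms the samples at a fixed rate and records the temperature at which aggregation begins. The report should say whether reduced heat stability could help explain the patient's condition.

1. Run both proteins at equal concentration with and without 30% (w/v) Ficoll 70. Cellular crowding promotes aggregation, and buffer alone can conceal a variant's weakness.
2. Use triplicates, identical ramps and matched blanks, because Ficoll also scatters light.
3. Subtract the wild-type onset temperature from the variant's within each medium, since Ficoll may shift both. A more negative gap in Ficoll indicates a selective disadvantage.
4. Check any effect with a Ficoll titration, dextran and sucrose, because support for this approach is limited and additives have effects besides crowding.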